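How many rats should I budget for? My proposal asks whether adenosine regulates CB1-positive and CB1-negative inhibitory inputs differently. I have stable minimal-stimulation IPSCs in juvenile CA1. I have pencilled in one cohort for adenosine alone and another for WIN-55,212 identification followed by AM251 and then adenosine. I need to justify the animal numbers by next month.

Settle the design before counting animals. Your first cohort leaves inputs unidentified, while the second tests adenosine with CB1 receptors occupied. You may need no AM251 at all. WIN clears badly after prolonged exposure, but a short, submaximal application can identify an input and still reverse.

Run submerged 300 µm slices at 32 °C and 10-12 ml/min. Record 5 control minutes, switch to 1 µM WIN for 2 minutes, and switch back even if the response is still falling. Compare the averaged dip, failures included, with control stretches of equal duration. A loss of around 40% is typical of positive inputs, though it varies considerably. After about 5 minutes in WIN-free solution, check for a stable return to the control range, then test adenosine. Inputs that stay depressed need more washing or exclusion.

Support for this recovery comes from one laboratory, so run a pilot. Use its variability and exclusion rate in your power calculation, allowing for cells sharing an animal. Also budget for adenosine-first controls if receptor interactions matter, since recovered amplitude does not prove that all WIN has gone.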